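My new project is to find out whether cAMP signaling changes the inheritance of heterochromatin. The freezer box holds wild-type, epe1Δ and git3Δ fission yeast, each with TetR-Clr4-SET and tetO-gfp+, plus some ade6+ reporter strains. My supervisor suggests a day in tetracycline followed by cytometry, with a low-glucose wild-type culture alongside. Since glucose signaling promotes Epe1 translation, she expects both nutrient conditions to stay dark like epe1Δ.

I need to know where each culture starts. Unlike epe1Δ, git3Δ and low glucose weaken silencing of this reporter before release, even though they increase spreading at a native boundary. The cause is unknown and the evidence is thin, so I will measure the defect here. The safeguards below are reasoned rather than validated.

1. I will run everything without tetracycline first, fixing the off gate at the 99th percentile of GFP-negative cells. I will compare whole distributions with silenced wild type and an unsilenced control, since a gate alone can hide a shift.

2. Where baselines match, I will add tetracycline and calculate retention as final off fraction divided by initial off fraction. I will compare by doublings as well as hours, because slow growth exaggerates persistence.

3. Where the baseline is shifted, I will report defective initial silencing and leave inheritance unresolved. This is the decision that matters most. The ratio cannot equalize starting chromatin and becomes unstable with few off cells. I will neither call late dark cells a memory population nor claim that memory is absent.

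4. If a distinct off population exists, I can sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. The answer will apply only to that subset.

5. I will test Epe1 function separately with ade6+ just outside the mating-type boundary, using colony color and RT-qPCR. I expect git3Δ to increase silencing, though less than epe1Δ. Six hours in 0.1% glucose with 3% glycerol should roughly halve wild-type expression and barely affect git3Δ.

6. If this runs through Epe1, epe1Δ git3Δ should resemble epe1Δ at the boundary, and cgs1Δ should raise Epe1 and reduce spreading in git3Δ. I will measure Epe1 protein, since its mRNA would miss the change.

Even a clear boundary result will demonstrate only spreading, so I will keep it separate from any claim about inheritance.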